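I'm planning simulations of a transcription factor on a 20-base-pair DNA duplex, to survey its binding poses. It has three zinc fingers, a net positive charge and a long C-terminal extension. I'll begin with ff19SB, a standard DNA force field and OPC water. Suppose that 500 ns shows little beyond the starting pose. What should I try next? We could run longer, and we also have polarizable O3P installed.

Replacing the solvent to free up an interface acts on every other exposed contact as well. Unless the new interactions are in proportion to the old, the fold may loosen along with the binding.

In RNA-protein complexes, O3P with ff19SB/OL3 can disorganize the protein within hundreds of nanoseconds, starting at loops, termini and metal sites. The cause is probably a protein-water imbalance. For DNA this is only a suspicion, but you have the same protein model, and a collapsing finger could be counted as a new pose. Running longer needs care too, since OPC can disrupt a protein-RNA interface or an intricate RNA fold over microseconds, despite keeping some complexes intact for 500 ns.

I would try enhanced sampling in fixed-charge water, with the zinc bonded or restrained. Run a comparison using ff14SB and SPC/E with the same DNA parameters, and record interface contacts throughout. If you test O3P, match it against both setups, with about four 500 ns replicas each. Examine protein-only RMSD, zinc distances and principal component loadings. A real new pose should show intact fingers shifting on the DNA, so accept extra motion only after ruling out broken metal sites and an unraveling tail.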